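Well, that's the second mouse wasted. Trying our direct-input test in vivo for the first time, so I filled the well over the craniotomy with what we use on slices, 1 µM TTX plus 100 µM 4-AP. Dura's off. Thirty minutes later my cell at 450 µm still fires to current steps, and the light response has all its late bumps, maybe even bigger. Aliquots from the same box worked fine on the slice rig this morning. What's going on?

Most likely too little TTX is reaching the cell. A slice is bathed in drug, whereas in vivo it has to cross the pia and diffuse down while being diluted and cleared, so 1 µM in the well is far less at 450 µm. The surviving spikes show that the block failed, and this morning's slices make bad aliquots unlikely. The bigger bumps could be 4-AP boosting release in a network that can still fire.

Next time, apply about 1 mM TTX, a thousand times your slice concentration, and leave out the 4-AP. In vivo, direct responses can survive TTX alone, presumably because strong light depolarises the terminals enough to release transmitter. Start with 2 ms pulses at about 20 mW in a 400 µm spot. Keep the drug volume small and contained, handle it carefully and watch breathing, because even a microlitre could kill a mouse if absorbed. Clear any clot, residual membrane or agar, wick off the saline before filling, and check that the well isn't leaking or being flushed by CSF.

Work this out with a field electrode at 450 µm before patching, allowing up to 30 to 45 minutes for spontaneous and sensory-evoked activity to disappear. If the upper layers go quiet but your depth doesn't, you need more time or fresh drug. If even 100 to 150 µm stays active, suspect a surface barrier or leak. The fallback is to pressure-eject TTX from a second pipette within 100 to 200 µm of the cell, which is also faster if you need before and after in one recording.

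Count the test only when current steps no longer evoke sodium spikes and the late bumps have gone. A surviving short-latency response then supports direct input. In a few cells, confirm that glutamate antagonists abolish it, and check sections for local opsin-expressing somata. Keep the pre-drug latencies too. Direct responses usually start within about 5 ms at this power, and if your connected and unconnected cells separate cleanly, you can classify later ones without drugs.

Weak inputs may be missed. If a known direct pathway fails in TTX, check illumination and expression, and try longer pulses, around 5 to 10 ms. Only then add 4-AP with the TTX still present, watching the field potential, since it can provoke seizures beyond the blocked area. Today's baseline data should still be usable.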